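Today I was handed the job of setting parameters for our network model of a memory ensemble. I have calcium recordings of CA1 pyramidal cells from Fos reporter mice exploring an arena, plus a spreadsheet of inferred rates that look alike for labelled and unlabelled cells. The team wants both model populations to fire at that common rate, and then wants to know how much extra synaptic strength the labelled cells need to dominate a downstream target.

Downstream drive depends on rate times synaptic weight, so any spikes I miss will be credited to stronger synapses. Can I trust the common rate? Probably not. In slices, a spike produces less fluorescence in Fos-induced CA1 cells than in their neighbours, although decay times and intrinsic electrical properties are similar. One set of inference parameters would then undercount the labelled population. Matching spreadsheet entries hint at more firing in those cells, or different spike patterns.

I need someone to patch and image adjacent labelled and unlabelled cells with our indicator and expression method, evoking counted spikes and bursts. Dividing labelled by unlabelled integrated signal per spike gives me g. If summation is roughly linear, my model's rate ratio becomes the labelled-to-unlabelled ratio of integrated ΔF/F per second, divided by g.

I cannot borrow a value, since none is established and the slice evidence is thin. Meanwhile I will sweep g downward from 1. A hypothetical 0.75 would turn equal signals into a third more spikes and cut the required weight by a quarter. I will deliver that dependence as a range.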